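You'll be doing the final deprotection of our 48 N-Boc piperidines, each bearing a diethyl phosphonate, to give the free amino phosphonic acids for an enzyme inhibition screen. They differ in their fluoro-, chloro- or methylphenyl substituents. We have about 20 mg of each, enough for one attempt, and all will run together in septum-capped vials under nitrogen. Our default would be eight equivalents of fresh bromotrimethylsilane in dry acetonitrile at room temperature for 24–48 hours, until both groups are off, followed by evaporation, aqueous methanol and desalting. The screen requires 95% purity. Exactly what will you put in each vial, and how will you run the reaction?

Taking a molecular weight near 430, I have about 47 µmol per vial, so eight equivalents of bromotrimethylsilane is roughly 50 µL. That covers two ethyl esters and the Boc group comfortably. The aryl halides and carbon–phosphorus bonds will survive, and these rings are too weakly activated for tert-butylation to worry me.

What else will be in the vial? Dealkylation releases two equivalents of ethyl bromide, approaching 0.2 M in 0.5 mL, and the septum keeps it there for up to two days while the nitrogen is being unmasked. A free piperidine in acetonitrile would be ethylated on a timescale of hours at that concentration. It is protected while it remains a silyl carbamate or becomes protonated, but fresh reagent in dry solvent supplies little HBr, and I can't count on the tert-butyl fragment to supply a full equivalent promptly.

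I don't know how much would be ethylated, but a little over 5% fails the specification. The N-ethyl amino phosphonic acid would pass through desalting with the product and might itself inhibit the enzyme. All 48 compounds share that liability, with no material for a repeat.

Removing Boc first with acid would leave the nitrogen fully protonated before any ethyl bromide forms. Diethyl phosphonates tolerate brief anhydrous HCl at room temperature, and this costs only an evaporation in the same vial. The salts may start as suspensions, but silylation should help them dissolve.

N-ethylation is a credible enough risk that I'll change the order. Each vial gets 0.5 mL of 4 M HCl in dioxane for about an hour, until Boc is gone, followed by thorough drying under vacuum. I'll then add 0.5 mL of dry acetonitrile and 50 µL of bromotrimethylsilane under nitrogen, with no base, and stir at room temperature. I'll stop once LC-MS shows the monoester has gone, checking first the next morning, and evaporate the ethyl bromide and excess reagent before aqueous methanol and desalting.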